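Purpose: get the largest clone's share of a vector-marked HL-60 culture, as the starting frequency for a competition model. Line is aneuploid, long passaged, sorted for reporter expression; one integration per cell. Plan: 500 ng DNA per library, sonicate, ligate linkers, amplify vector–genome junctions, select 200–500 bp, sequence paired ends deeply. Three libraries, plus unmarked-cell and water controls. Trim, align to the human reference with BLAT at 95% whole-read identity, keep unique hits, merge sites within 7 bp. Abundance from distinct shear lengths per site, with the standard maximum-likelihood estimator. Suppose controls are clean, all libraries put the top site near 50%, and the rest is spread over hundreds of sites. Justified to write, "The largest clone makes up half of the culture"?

The claim requires each cell to have a comparable chance of contributing one count. With one integration per cell, aneuploidy changes the DNA mass per cell but not the junctions per cell. Reporter sorting defines the population being measured, and clean controls argue against contamination.

At roughly 7 pg per cell, 500 ng represents about 70,000 cells, so a clone at 50% supplies about 35,000 junctions. Shearing and size selection sort these into only about 300 possible lengths. Independent molecules of the same length then become indistinguishable from PCR duplicates, however deep the sequencing.

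Recovery is unknown, but even 5% gives 1,750 molecules, or about six per length, occupying over 99% of equally likely lengths. The estimator corrects for collisions using the lengths left empty, and has little information once almost none remain. Small clones are still counted well, so the expected error is an underestimate of the top clone. Much lower recovery would avoid this, but nothing stated establishes it.

The surviving molecules must next align. A junction in a repeat may have no unique hit, while one spanning a rearrangement or sequence absent from the reference may fail the identity filter. Since every cell in a clone carries the same junction, the whole clone then disappears from both numerator and denominator. Such losses need not average out in a long-passaged culture with dominant clones. For example, an invisible clone at 60% and a visible one at 20% would produce exactly the reported 50%.

All three libraries share both limitations, so their agreement excludes neither. The result identifies the top mappable site, but its true share could be well above or below half.

The sentence is therefore not yet justified. Measure that junction by digital PCR against a vector sequence present once per cell, and use the ratio as that clone's starting frequency. If it is about half or more, no other clone can be appreciably larger. If it is well below half, examine the discarded junction reads before calling it the largest.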